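A process can look feeble just because something else is using what it needs. Take bacteria engineered to make a sugar-bearing antibiotic. Adding the sugar pathway can collapse total output, for reasons still unknown. But remove the native pathways that tap the same sugar precursor, and production climbs steeply.

Or take frog eggs making potassium channels. The mouse subunit β3a leaves a clear signature on the current, until you supply equal RNA for human β2, whereupon it almost disappears. We can't explain β2's advantage either. What these cases share is a pattern, in which performance depends on who else is at the table.

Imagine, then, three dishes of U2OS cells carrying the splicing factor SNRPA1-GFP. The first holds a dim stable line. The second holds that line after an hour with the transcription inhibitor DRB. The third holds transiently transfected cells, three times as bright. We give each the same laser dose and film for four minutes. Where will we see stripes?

Ask who already uses the thing we're watching, because a latecomer gets only the leftovers. SNRPA1 is our precursor, or our place on the channel. Splicing is our native pathway, or our β2. The damage track comes off worst, so dish one stays almost flat, and on its own would persuade you that this protein ignores damage.

Dishes two and three give stripes. You couldn't be sure of that from analogy, since DRB might also remove binding sites, but it is how SNRPA1 behaves. The probable reason is that only free molecules can relocate in time, and inhibition releases some while overexpression supplies extra. To test that, use DRB at 50 μM, add a separate dish with 100 nM spliceostatin A for an hour to inhibit splicing, and compare both with vehicle. Then bleach a spot in undamaged nuclei. If the drugs free the protein, the spot should refill faster.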